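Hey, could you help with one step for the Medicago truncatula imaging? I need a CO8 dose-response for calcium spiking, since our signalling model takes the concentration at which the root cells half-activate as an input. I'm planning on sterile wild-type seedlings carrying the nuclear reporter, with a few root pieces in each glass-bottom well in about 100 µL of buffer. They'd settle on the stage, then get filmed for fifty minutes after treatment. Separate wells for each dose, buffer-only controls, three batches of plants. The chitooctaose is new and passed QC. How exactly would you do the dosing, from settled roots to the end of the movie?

Would I just add the dose once and film? That is normal when the goal is to see whether cells spike. But your model needs a concentration, so the CO8 must stay near its stated level and remain CO8. Will it?

Purity is covered by QC, and sterility removes microbial breakdown. Buffer controls cover spiking caused by handling. Separate wells prevent desensitization from earlier doses. What about the roots themselves? They secrete chitinases, and cutting may release more. Several pieces in 100 µL would let those enzymes accumulate during settling, then act for fifty minutes.

Would that matter? I think it could. At 10 nM, a well holds only one picomole, so little enzyme is needed. Cleavage also yields shorter oligomers such as CO4 and CO5, which trigger spiking in Medicago themselves. You could get a smooth curve that reflects a changing mixture, with the midpoint shifted either way. I cannot tell how fast this would happen in your wells, but the risk is real enough to design around.

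So I would dose by continuous perfusion. Secure the roots and let them settle under flowing buffer, at about 200 µL per minute with matched outflow. Record ten minutes of baseline. Switch to CO8 freshly diluted to its final concentration in the same buffer, using a primed line. Exchange about five well volumes in the first minute and count that as time zero. Then keep fresh solution flowing at the original rate for all fifty minutes, without recirculation. Give controls the identical switch and flow.

As one check, run a low dose past roots and compare intact CO8 in the inflow and outflow by LC-MS. Increase the flow if loss is appreciable. Then fit the fraction of spiking cells against dose. Wall-bound enzymes may still act locally, so treat the midpoint as a bath concentration.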